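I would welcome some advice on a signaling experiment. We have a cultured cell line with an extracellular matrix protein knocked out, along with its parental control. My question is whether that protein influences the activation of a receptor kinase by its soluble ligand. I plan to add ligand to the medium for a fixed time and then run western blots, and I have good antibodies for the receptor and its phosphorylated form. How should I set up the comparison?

Most people would divide the phosphorylated band by the total band and take equal ratios to mean equal activation. The weakness is that the total includes receptor inside the cell, out of the ligand's reach, and losing a matrix protein can alter the exposed amount while leaving the total alone.

This happens with MuSK in cultured myotubes lacking collagen Q. Total MuSK is normal, surface MuSK is lower by around two fifths, and agrin gives an ordinary phospho/total ratio even though phosphorylation calculated per surface receptor is substantially higher.

I would proceed as follows.

1. Grow companion dishes of both lines next to those you will stimulate. Withhold ligand from them, since stimulation can trigger receptor uptake.
2. Measure phospho/total in the stimulated dishes.
3. Expose the intact companion cells to a membrane-impermeable biotin label, then lyse them. Reserve some lysate and pass the remainder over streptavidin.
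4. Probe the bound fraction for your receptor and any coreceptor, normalizing to a surface protein such as transferrin receptor. Measure total receptor in the reserved lysate.
5. Put all values relative to the parental line, and compare surface/total between the lines. If the fractions match within error, correction will change little and phospho/total will serve.
6. If they differ while total receptor is unchanged, divide phospho/total by the surface level. Report that result together with both numbers that went into it.

You may ask whether this is bound to uncover something. It isn't, because masking is known for collagen Q and MuSK but is not established for other pairs. What you can count on is learning, at step 5, whether the usual ratio is adequate in your cells. If you do correct it, you will have an index of activation per accessible receptor, which does not prove that the matrix protein regulates the receptor directly.

Include the companion dishes from the outset, and read them before you call activation unchanged.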